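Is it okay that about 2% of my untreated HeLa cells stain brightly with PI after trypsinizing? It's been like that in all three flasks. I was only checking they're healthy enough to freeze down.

Yes, that's completely normal. About 98% viability is comfortably above the usual 90% minimum for freezing, and a few dead cells turn up in any culture after trypsinizing. Go ahead and freeze them, ideally while they're still growing at around 70 to 80% confluence.

1. Count the cells and spin at about 200 g for five minutes.
2. Resuspend at 1 to 2 million per mL in cold complete medium with 10% DMSO, and dispense 1 mL per cryovial.
3. Move them promptly to a freezing container at −80°C, so they cool at about 1°C per minute.
4. Transfer them to liquid nitrogen the next day.

If they haven't had a recent mycoplasma test, save a little spent medium for one, since PI won't tell you about that.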